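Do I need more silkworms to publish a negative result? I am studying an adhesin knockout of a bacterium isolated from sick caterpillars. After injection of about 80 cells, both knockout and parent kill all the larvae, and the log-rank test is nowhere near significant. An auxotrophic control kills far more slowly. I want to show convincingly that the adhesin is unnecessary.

Most people would add larvae at the same dose, but that may only measure a saturated response more precisely. When the inoculum overwhelms every host, a slightly defective strain can look normal. Your auxotroph shows that a crippled strain is detectable, which leaves subtler defects untested.

Spend the extra animals on a lower dose. Step the parent down about threefold at a time until 5–10% of larvae stay alive. Run knockout and parent side by side there and one step higher, aiming for more than 50 larvae per group. Don't be put off by tiny inocula: at a mean of ten cells, Poisson variation is about 32%, yet fewer than one larva in 10,000 receives nothing. The right dose for silkworms has to come from your own dilution series.

Count colonies from both suspensions, observe well beyond the current killing time, and repeat with separately grown cultures. Report log-rank results, time to death and final survival for each dose. If the strains still agree, your negative result is much stronger, although it does not address infection by feeding.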